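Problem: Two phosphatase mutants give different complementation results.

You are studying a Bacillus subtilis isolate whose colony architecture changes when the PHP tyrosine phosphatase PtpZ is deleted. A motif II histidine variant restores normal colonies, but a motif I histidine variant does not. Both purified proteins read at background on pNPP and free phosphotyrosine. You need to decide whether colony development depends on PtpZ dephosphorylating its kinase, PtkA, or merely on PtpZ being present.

Possible cause: The rescuing variant may still dephosphorylate PtkA. Losing a metal-binding histidine can abolish activity on small substrates while leaving endpoint activity on the partner close to normal. Adding a phosphopeptide assay will not settle this, because peptides can mislead in the same way.

Remedy: Establish inactivity on PtkA before interpreting either strain.

1. Add an alanine substitution of the catalytic arginine in motif III to your panel. It is the preferred candidate for an inactive enzyme, although it also needs testing.

2. Purify autophosphorylated PtkA from Escherichia coli and confirm its phosphotyrosine signal.

3. Mix 5 µg of kinase with 5 µg of phosphatase in 50 µl at pH 8 with 1 mM manganese chloride, and incubate for two hours at 37°C. Optimize pH and metal with wild type first, since it may barely work at pH 7.

4. Run every variant beside wild type, a no-enzyme tube, and wild type with EDTA. Immunoblot for phosphotyrosine and total PtkA.

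5. Calculate the fraction remaining as (phosphotyrosine/PtkA with enzyme) divided by (phosphotyrosine/PtkA without enzyme). Accept a variant as inactive only if this stays near one after the long incubation. To compare rates among active variants, use less enzyme and shorter times, because a normal endpoint does not establish normal kinetics.

6. Complement the deletion with wild type and an accepted variant. Check protein abundance, folding, and PtkA phosphorylation in cells.

Interpretation: If the accepted variant fails to restore the colonies, catalysis is probably required. If it restores them while PtkA remains hyperphosphorylated, a noncatalytic role is supported. If your motif II variant proves active on PtkA, its rescue shows only that this histidine is dispensable for the phenotype. Evidence for such mismatches is limited and comes from purified proteins, so rely on steps 5 and 6 to confirm the diagnosis.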